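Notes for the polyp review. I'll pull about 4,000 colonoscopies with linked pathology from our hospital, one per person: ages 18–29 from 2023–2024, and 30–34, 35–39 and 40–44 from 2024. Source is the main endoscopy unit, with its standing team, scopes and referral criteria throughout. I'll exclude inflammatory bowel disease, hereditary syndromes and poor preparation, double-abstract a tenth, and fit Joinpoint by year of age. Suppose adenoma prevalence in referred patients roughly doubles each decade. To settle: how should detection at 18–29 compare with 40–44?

I first need the real age gap. Referrals at 18–29 probably skew towards the upper end, averaging roughly 25, against about 42 in the oldest group. That's 1.7 doublings, or a little over threefold.

Joinpoint was built for population cancer rates, and it relies on reasonably stable estimates at each point. Single years of age near 18 may contain few or no adenomas, which troubles a log-linear fit. That could produce a spurious bend, so I'd pool sparse ages or check with logistic regression, but it won't disturb the comparison between broad bands.

I also notice that only the youngest group includes 2023. Could that year distort things? If it supplies half of the group, its detection would need to be more than five times that of 2024 to erase the gap. With adjacent years and the same team, scopes and referral criteria, I'd expect only slight drift, and splitting that group by year would show it. Referred patients differ from the general population too, but the assumed doubling already describes referred patients.

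I'd therefore expect adenoma detection at 18–29 to be clearly lower, roughly a quarter to a third of that at 40–44. For illustration, 16% at 40–44 would correspond to about 5% in the youngest group. About 4,000 examinations should show that comfortably, and the comparison stands as planned for your referred population.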